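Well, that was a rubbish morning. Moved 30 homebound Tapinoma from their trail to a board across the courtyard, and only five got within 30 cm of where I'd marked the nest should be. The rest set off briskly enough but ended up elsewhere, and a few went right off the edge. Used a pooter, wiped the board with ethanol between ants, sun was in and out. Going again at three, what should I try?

Most likely they were missing their trail, since Tapinoma rely heavily on scent, and the pooter probably alarmed them too. At three, I'd try this:

- Let fed ants walk onto a card from a honey bait, and carry them over covered.
- Test ten beside the trail and ten across the courtyard. Success only nearby suggests they need familiar views.
- Return five to the trail itself. If they also bolt, suspect handling.
- Use fresh paper instead of ethanol, keep the board level and cool, and release when the sun is visible.
- Score headings at 20 cm, because ants can aim correctly without running the full distance.

If calm ants still scatter at both spots, let them lay a trail across the board, then rotate it to see whether scent wins.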